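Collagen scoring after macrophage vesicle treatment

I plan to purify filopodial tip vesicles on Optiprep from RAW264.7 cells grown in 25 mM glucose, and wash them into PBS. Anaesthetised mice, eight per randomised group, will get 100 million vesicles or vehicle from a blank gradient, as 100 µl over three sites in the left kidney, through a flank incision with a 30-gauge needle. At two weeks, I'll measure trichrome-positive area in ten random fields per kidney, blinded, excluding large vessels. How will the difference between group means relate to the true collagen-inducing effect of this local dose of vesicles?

The difference between group means should be a fair estimate of the extra collagen induced by this dose of vesicles, delivered this way, at two weeks. Sampling error could put it above or below the true value, but the design gives no reason to expect systematic inflation.

The procedure itself will probably cause some scarring. A mouse kidney has a volume of only roughly 150 to 200 µl, so 100 µl is a substantial injection, and three punctures plus local pressure can leave fibrotic tracks. For that damage to be credited to the vesicles, however, it would have to be greater in the treated group. Your controls receive the same anaesthesia, incision, needle, sites and volume, so procedural fibrosis raises both means and drops out when you subtract one from the other. If the vesicles amplify the response to a needle wound, that is still a real effect of the vesicles under the conditions you are testing. Any fluid that leaks back is likewise part of this method of delivery.

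The remaining features protect the comparison. Blank-gradient vehicle accounts for residual Optiprep, randomisation balances differences between mice, and random fields with blinded scoring prevent you from favouring scarred regions in one group. Excluding large vessels removes normal adventitial collagen that would otherwise add considerable noise. Fields that happen to cross a needle track will add scatter in both groups, which widens the uncertainty without favouring either.

Average the ten fields to obtain one value per kidney, then compare the eight treated mice with the eight controls, reporting the difference in percentage points of trichrome-positive area with its 95% confidence interval. A clearly positive difference would mean that the vesicle preparation increases renal collagen deposition beyond that caused by the injection alone.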